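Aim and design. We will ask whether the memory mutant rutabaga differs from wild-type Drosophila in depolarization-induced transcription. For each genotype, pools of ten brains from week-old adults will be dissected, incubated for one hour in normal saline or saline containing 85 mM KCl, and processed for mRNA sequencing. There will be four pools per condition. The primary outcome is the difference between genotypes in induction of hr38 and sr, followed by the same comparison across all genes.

The pairing of KCl with a one-hour harvest needs changing. That interval suits optogenetic or thermogenetic firing, but KCl will have raised hr38 and sr only about twofold, and most induced genes will be stress genes. A mutant deficit would be hard to resolve.

We will therefore allow 90 minutes, which yields more induced genes and larger changes, while planning for weaker marker responses than those other methods produce in living flies. All pools, including saline controls, will be harvested at 90 minutes, and we will test each gene for a genotype-by-treatment interaction.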